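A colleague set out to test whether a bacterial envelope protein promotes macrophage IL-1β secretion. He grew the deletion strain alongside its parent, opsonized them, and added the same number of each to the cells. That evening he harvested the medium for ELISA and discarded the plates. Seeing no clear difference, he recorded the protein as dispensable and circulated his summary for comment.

The summary goes beyond the evidence, which shows only comparable secretion from equal opsonized inocula. The discarded cells held the missing information. Had they swallowed more mutant, its greater abundance could have compensated for a weaker stimulus.

He should repeat the work with opsonized and untreated bacteria at several doses. After a half-hour uptake period and an hour of verified extracellular antibiotic killing, he should plate washed, lysed cells and express the counts as a percentage of the plated inoculum. Differential staining of internal and external bacteria will show whether rapid killing distorts those counts. Companion wells, kept in antibiotics, should provide both later cytokine values and surviving counts.

The decisive comparison is secretion at matching intracellular burdens within each opsonization condition. Higher uptake alone would not prove compensation, because secretion sometimes needs no ingestion and opsonization can depress it. A mutant shortfall at matched burdens would support a role for the protein. Agreement in uptake, survival and secretion would justify reporting no detectable role, although redundancy would remain possible.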